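Lipid transfection is supposed to make cells produce a protein of your choosing. Try it on primary cells from blood vessels and you often get very little, and extra DNA helps unreliably. The cells probably recognise the DNA as foreign and mount a defence that silences it.

Or take drugs that halt ribosomes so that you can see which proteins sit beside them. Treat too hard and the signal from a regulatory protein drops, probably because the cell stops initiating translation. Both methods seem to stir up a response that erases what you came to see.

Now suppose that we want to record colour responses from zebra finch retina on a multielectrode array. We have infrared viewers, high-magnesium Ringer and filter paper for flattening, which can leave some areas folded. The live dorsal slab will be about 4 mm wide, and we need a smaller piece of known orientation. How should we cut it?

Once again we must interfere with living cells just before observing them, and they can answer back. Our scissors stand where the DNA and the drug stood. In chicks, the answer is spreading depression, a wave of depolarisation that carries a local injury's effects across the piece. I suspect that finch retina does the same, in which case we might call cells colour-insensitive when we had suppressed them.

No analogy tells you which cut is safest. That comes from hands-on experience with chick retina, where corners tend to start the waves. So find a region that has never folded, even a small one, and cut a rounded piece about 2–3 mm across. Record orientation in a drawing. Since this is another species, check for a creeping milky front and confirm steady flash responses across the piece.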